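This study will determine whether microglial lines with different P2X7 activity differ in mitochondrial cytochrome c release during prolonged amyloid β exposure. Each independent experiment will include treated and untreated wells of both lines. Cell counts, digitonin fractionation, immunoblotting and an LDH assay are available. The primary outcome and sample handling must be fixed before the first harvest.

**Primary outcome.** Each line's mitochondrial loss will be L = 100 × (1 − m_treated/m_untreated), where m is mitochondrial cytochrome c divided by a treatment-stable mitochondrial marker. We will report the between-line difference in percentage points, with a confidence interval across experiments.

**Rationale.** Limited evidence suggests that microglia load released cytochrome c into microvesicles in a P2X7-dependent way. Cytosolic readings could therefore understate or invert the difference.

**Samples.** All media will be retained, whatever the LDH result. Cells recovered at 800 × g (10 minutes, 4°C) will rejoin the adherent harvest. Vesicles will be pelleted at 10,000 × g for 30 minutes, lysed and spiked with a fixed loading standard. Digitonin will be titrated per line.

**Supporting analyses.** Mitochondrial, cytosolic and vesicular cytochrome c will be blotted at known cell equivalents and presented together. Vesicle pellets will be checked for mitochondrial markers. If cytosolic and vesicular gains fall short of the mitochondrial loss, we will assay the residual medium and label L net depletion, since degradation or reduced synthesis may contribute.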